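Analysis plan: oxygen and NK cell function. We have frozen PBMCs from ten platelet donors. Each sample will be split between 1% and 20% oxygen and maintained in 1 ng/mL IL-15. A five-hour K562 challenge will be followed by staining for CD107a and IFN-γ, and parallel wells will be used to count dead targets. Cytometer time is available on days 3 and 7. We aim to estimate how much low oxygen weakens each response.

The primary flow endpoint will be the day 3 ratio of background-subtracted responses, 1% over 20%, reported per donor alongside both arms. Day 7 is reserved for target death, which stays impaired. By then, degranulation tends to equalize and IFN-γ can be higher in hypoxia, apparently because normoxic cells divide and lose cytokine output. A late flow harvest could therefore hide the suppression. We will keep PBMCs whole, since enriched NK cells show little flow deficit against K562. Because this timing rests on limited evidence, we will first pilot both days with a division dye.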